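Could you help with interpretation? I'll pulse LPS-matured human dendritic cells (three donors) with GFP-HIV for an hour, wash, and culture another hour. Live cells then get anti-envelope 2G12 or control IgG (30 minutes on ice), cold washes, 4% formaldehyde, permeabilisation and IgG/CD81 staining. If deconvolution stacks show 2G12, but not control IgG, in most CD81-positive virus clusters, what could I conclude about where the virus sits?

You could conclude that most of the CD81-positive virus clusters lie in compartments accessible from the cell surface. Even where they look deep inside the cell, the natural interpretation is that they occupy pockets or folds of plasma membrane that remain open to the medium.

The key is that 2G12 meets the cells while their membranes are intact. Could it nevertheless reach virus in closed endocytic vesicles? IgG cannot cross a lipid bilayer, so it would have to be carried in by endocytosis and then delivered to the vesicles already holding virus. Both uptake and vesicle fusion are effectively stopped on ice. A trace of residual traffic over 30 minutes would not plausibly label most clusters. You also wash in the cold and fix before permeabilising, so free 2G12 is gone before sealed compartments are opened. The detecting antibody then simply reveals where it had already bound. The negative control IgG argues further against fluid uptake or Fc-receptor binding as the source of the signal.

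Deconvolution will not resolve the narrow connections themselves, but antibody access demonstrates an opening without your having to see it. Report the fraction of GFP-positive, CD81-positive clusters labelled by 2G12 for each donor. Consistent labelling would show that, an hour after the pulse, most of these clusters contain virus that is still exposed to the extracellular space.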